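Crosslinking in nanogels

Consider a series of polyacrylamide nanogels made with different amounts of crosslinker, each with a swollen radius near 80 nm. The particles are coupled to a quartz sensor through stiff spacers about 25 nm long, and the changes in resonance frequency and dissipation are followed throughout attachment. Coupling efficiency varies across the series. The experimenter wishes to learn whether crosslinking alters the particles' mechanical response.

The customary treatment extends a plot of ΔD/|Δf| against |Δf| linearly to zero, but here the intercept depends on how much material attached. That construction belongs to directly adsorbed particles. Elevated spheres remain coupled through the liquid down to very low coverage. Their frequency shift is linear in coverage, whereas their dissipation has an exponent near 0.85. The quotient thus gains about 40% with every tenfold reduction in loading, without settling.

The useful index is the coefficient a in ΔD = a|Δf|^β. Reference both signals to the moment before attachment, retain data that clearly exceed baseline fluctuations, and bin them along the curve. First estimate each log-log slope freely. This check matters because the scaling derives from rigid spheres and is not assured for porous gels. If the slopes agree, fix β at 0.85, or at their better-supported common value, and obtain ln a as the average of ln ΔD − β ln |Δf|. Otherwise, read ΔD at one frequency shift reached by every sample.

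The coefficient is empirical and is not a modulus. Differences point to crosslinking only when radius, spacer, medium, overtone and normalization are alike.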